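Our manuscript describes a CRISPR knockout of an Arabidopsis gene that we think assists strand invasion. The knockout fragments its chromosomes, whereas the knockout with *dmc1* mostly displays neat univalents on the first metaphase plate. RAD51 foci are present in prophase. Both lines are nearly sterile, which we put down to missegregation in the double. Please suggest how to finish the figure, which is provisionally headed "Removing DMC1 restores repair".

That heading needs a panel showing chromatids after they have separated. The foci support break formation, but neat univalents cannot establish repair, because fragments probably stay bound to their sisters until cohesion is released.

1. Make anaphase II and early telophase II the central panel. Use several plants and upwards of 50 cells for each of wild type, knockout, *dmc1* and double. Show metaphase II separately.
2. Plot each plant's proportion of fragmented cells by stage, alongside bridge counts and a severity grade that can reveal partial improvement.
3. Add seeds per silique, with *dmc1* grown alongside. Random segregation explains fertility as low as that of *dmc1*, but a further deficit suggests something else is wrong.

Keep the heading if the double matches *dmc1* once sisters are apart. Should fragments appear in almost every late cell, change it to "Removing DMC1 lessens the meiosis I defect without fully restoring repair". To learn whether that improvement requires recombination, you could also remove RAD51 or XRCC3 and look for a return of the severe phenotype.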